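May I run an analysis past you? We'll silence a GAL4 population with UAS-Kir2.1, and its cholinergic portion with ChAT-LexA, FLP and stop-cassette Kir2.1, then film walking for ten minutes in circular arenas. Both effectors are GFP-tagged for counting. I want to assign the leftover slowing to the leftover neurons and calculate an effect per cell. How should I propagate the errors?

Those leftover neurons are defined purely as a gap between two genotypes. A gap corresponds to a real group only when one population contains the other, and error propagation takes that for granted.

If your stop-cassette effector reaches additional neurons, you'll underestimate how many parent cells it spares. Those additions might also alter walking, so the effect per cell could err either way, and you might invent a small, potent non-cholinergic class.

For reasons still unknown, flip-out intersections can apparently include many cells outside the counted parent, so hold off on both subtractions. Compare GFP positions and projections in the two silenced genotypes, inspect a no-FLP control, and count non-cholinergic neurons directly by ChAT in situ hybridisation in the parent. While nesting remains unverified, give each genotype its own cell count and walking effect, with spread and sample size, name it after its drivers, and state that outside cells may contribute to the slowing.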